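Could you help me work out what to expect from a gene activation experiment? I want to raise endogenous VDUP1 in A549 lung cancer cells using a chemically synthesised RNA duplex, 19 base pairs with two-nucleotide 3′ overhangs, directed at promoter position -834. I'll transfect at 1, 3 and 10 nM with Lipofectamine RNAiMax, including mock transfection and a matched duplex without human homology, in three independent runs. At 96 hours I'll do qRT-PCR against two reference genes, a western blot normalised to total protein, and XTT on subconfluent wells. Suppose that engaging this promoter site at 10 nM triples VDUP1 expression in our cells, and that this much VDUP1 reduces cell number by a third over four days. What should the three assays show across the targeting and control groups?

The detail to notice is that you are putting double-stranded RNA into A549 cells, which can mount an interferon response that would itself alter expression and slow growth. For that to matter, the duplex would have to engage their RNA sensors, and yours is a poor ligand. PKR needs roughly 30 base pairs and MDA5 far more, while RIG-I prefers blunt ends bearing a 5′ triphosphate, which a synthetic duplex with 3′ overhangs lacks. Sequence-dependent sensing through TLR7 and TLR8 is mainly a feature of immune cells. Your doses are also low, and the control shares the same structure and delivery, so interferon is unlikely to change the result.

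At 10 nM, qRT-PCR should show about three times as much VDUP1 mRNA with the targeting duplex as with either control. The western should show a correspondingly stronger band, near threefold if protein follows the message and detection is linear. Because the wells are subconfluent, blank-subtracted XTT signal should roughly track cell number and fall to about two-thirds of control.

At 1 and 3 nM, expect smaller changes in the same directions, although their size can't be calculated from the 10 nM effect. The control duplex should stay close to mock in all three assays at every dose, so only the targeting wells should show VDUP1 rising as XTT signal falls.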